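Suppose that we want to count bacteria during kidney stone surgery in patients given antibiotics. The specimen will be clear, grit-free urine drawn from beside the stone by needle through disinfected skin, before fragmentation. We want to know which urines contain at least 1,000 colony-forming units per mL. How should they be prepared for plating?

Urethral contamination is no concern, because the needle bypasses that route. Sparse organisms in a stone patient do, however, bring extraction to mind. Material shut inside a solid can go uncounted, as probably happens when clumped protein shelters from a digesting enzyme. With stones, brief hand grinding misses roughly a quarter of positives, probably by leaving scarce cells in coarse pieces, and a short bead beating appears to help more than it harms.

That loss requires a solid enclosure, and this specimen has none. Its bacteria are already in the liquid to be sampled. Mix the urine, spread 10 µL each on blood and MacConkey agar, incubate at 37°C, and multiply the colony count by 100. Ten colonies correspond to the threshold. Bead beating would have nothing to open here, so plate directly.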